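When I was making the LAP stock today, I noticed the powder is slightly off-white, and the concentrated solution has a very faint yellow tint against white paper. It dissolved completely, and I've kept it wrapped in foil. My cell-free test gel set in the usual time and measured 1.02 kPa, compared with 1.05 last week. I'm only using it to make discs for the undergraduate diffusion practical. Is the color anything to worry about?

No, that color is normal. LAP is a white to off-white powder, and concentrated solutions can look faintly yellow because it absorbs a little violet light, which is also why it cures at 405 nm. It dissolved fully, your gel set on time, and a 3% difference in modulus is well within ordinary variation, so go ahead and make the discs.

A few things will help the practical run smoothly:

- Keep the stock dated and in foil at 4°C, and check for crystals before using it again.
- Soak the discs overnight in the buffer the students will use, so that they finish swelling and release leftover initiator.
- Keep the thickness consistent, since diffusion time scales with its square, and store the discs submerged with a few spares for breakages.

You'd only need fresh stock if it turned cloudy, darkened noticeably or began curing more slowly.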